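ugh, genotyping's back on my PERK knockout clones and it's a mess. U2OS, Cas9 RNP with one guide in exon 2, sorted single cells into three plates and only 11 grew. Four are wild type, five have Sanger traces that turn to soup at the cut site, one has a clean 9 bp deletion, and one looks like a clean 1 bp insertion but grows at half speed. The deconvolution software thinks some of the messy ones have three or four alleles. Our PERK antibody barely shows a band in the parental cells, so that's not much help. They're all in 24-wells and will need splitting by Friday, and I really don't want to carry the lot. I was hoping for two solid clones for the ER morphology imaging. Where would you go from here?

I'd keep the best three messy clones, the 1 bp insertion and one wild type as a clonal control. U2OS is highly aneuploid, so three or four alleles is plausible, and your knockouts may well be in that soup. Pick those with good deconvolution fits, only frameshifts and no wild-type sequence. Drop the in-frame 9 bp deletion and other wild types, and freeze the two spare messy clones.

At Friday's split, seed test wells, save pellets and expand the rest for freezing. Give the clones and parental cells 300 nM thapsigargin or DMSO, then blot for phospho-eIF2α at one hour and ATF4 at four. Knockouts should lose both responses but still phosphorylate eIF2α with arsenite, which bypasses PERK.

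Send the ones that pass for amplicon sequencing. Allele fractions near thirds or quarters fit extra copies, while odd minor fractions suggest a mixture needing subcloning. The clean insertion could also hide a large deletion on another allele. Keep that clone as a reserve, since its slow growth could confound morphology.

Image the best two alongside parental cells and the wild-type clone, and confirm any phenotype by re-expressing PERK at low levels, since too much self-activates. If fewer than two pass, repeat with two or three guides together, check editing in the pool, and sort into 50% conditioned medium.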